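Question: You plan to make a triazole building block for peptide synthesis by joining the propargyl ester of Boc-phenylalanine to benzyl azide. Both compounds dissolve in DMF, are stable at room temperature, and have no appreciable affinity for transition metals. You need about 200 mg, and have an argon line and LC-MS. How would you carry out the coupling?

Model answer: A protected amino compound meeting a small amount of copper recalls a known difficulty, in which an abundant substrate captures its catalyst. Boc-protected caspofungin can give no product, probably because its many hydroxyls and amides hold copper. Results differ between labs, so with such peptides one includes bipyridine from the start and checks the outcome.

Capture, however, needs a substrate that binds the metal, and neither of these does. The copper remains available, so ordinary ligand-free conditions are the right choice.

Dissolve the alkyne and a slight excess of azide in DMF under argon. Add about 10 mol% copper(I) iodide and 20 mol% sodium ascorbate, and stir at room temperature. Follow the loss of alkyne as usual, confirm the product mass, and purify.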